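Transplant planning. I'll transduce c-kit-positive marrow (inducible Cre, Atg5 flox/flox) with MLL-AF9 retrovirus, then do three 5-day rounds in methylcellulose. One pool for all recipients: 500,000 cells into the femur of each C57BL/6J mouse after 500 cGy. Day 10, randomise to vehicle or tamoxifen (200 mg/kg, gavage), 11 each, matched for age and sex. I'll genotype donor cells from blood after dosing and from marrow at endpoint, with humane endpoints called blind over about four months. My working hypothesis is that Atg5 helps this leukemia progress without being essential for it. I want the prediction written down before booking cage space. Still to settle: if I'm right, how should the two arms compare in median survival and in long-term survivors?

Three rounds of plating should select strongly for transformed cells, and 500,000 placed directly in the femur should give leukemia in nearly all vehicle mice. Deletion starts after engraftment, so the comparison concerns progression. If Atg5 helps but is dispensable, deleted cells should expand more slowly and still reach a lethal burden.

Could tamoxifen or activated Cre shift survival on its own? Either can stress blood cells, but exposure is brief against a disease lasting many weeks. Assuming a doubling time of roughly three days, even a one-off loss of half to three quarters of the leukemia buys only three to six days. That pushes in the same direction as my prediction, so it doesn't alter what I write down. I couldn't credit so small a shift to Atg5 without a Cre-only comparison, but a delay of three weeks would require about a 99% kill.

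The genotyping will test the “not essential” part. If I'm right, at least some terminal leukemias in treated mice should remain deleted, although cells that escaped deletion may gain ground in others. With 11 per arm, a difference of one or two survivors will mean little, and I should book all 22 places for the full four months.

My prediction is a moderately longer median survival with tamoxifen, with most mice in both arms still developing fatal leukemia. Long-term survivors should be absent or rare with vehicle, and at most a small minority with tamoxifen.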